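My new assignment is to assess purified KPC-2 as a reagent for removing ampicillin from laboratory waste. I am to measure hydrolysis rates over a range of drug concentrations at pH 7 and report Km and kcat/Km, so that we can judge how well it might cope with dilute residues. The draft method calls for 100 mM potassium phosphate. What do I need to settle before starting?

A measured Km belongs to the enzyme and its buffer together. Phosphate competitively inhibits KPC-2 at pH 7, with an apparent Ki around 7 mM, so this draft would raise the ampicillin Km and undersell the reagent on dilute residues. HEPES can raise Km as well, so I need it dilute. I'll compare curves over 10 to 100 mM buffer, matching pH and balancing ionic strength with NaCl, to see how much my numbers move. My baseline will be 10 mM HEPES with 150 mM NaCl, reported as specific to that mixture.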